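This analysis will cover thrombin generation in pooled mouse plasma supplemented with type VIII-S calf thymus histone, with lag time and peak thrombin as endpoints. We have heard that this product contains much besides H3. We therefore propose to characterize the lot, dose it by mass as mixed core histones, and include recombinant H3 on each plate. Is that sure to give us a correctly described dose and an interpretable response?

For describing the dose, yes. Type VIII-S consists principally of H4 and H2 variants by tryptic LC-MS/MS, with a small H3 contribution, so calling it H3 overstates that protein. Total mass is a valid description in any assay.

A measurable response is less certain. Dosing by mass is the sensible opening move, but 50–100 mg/L is a range that works for some fibrin readouts and may need adjusting for thrombin generation in mouse plasma. A pilot will extend above and below it.

The lot will be resolved on a 15% SDS gel with known amounts of purified core histones, followed by quantitative H3 blotting if bands coincide and LC-MS/MS for confirmation. Multiplying total mg/L by the measured H3 mass fraction and dividing by 15.3 will give µM H3.

Recombinant H3 will be tested both at that concentration and at the mixture's full mass. Activity only at the higher dose would not show that H3 explains the mixture's effect.

We will proceed with the pilot and base H3 conclusions on the recombinant wells.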